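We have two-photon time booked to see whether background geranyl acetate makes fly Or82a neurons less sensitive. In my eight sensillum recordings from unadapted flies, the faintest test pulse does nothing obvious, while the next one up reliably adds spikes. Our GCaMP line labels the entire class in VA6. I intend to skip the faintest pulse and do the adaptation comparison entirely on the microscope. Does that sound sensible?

Put that pulse back. VA6 sums dozens of axons at once, improving signal-to-noise by up to the square root of their number, so it may show what eight recordings missed despite optical noise. Treat the glomerulus as a single region, average repeated pulses per fly, and look for dose-dependent ΔF/F above solvent. The gain is not well established across receptors, so let those controls decide.

Also collect spike dose-response curves with and without background odor. Adaptation can lower firing while sparing terminal calcium, so unchanged images could conceal lost sensitivity.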